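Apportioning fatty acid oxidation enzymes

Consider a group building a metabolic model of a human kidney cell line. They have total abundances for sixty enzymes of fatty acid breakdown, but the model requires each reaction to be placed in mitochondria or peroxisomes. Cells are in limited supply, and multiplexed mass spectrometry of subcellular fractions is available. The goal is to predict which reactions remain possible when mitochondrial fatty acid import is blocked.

The prediction depends on resolving these two organelles. An equilibrium gradient seems the rigorous choice, yet 8–18% iodixanol may barely part them while consuming roughly four times as many cells as differential centrifugation. Pelleting rate follows diameter² × (particle density − medium density), so an organelle twice as wide sediments four times as fast, other things being equal. Size probably explains why serial pellets, although individually impure, can give clearly distinct mitochondrial and peroxisomal profiles.

Cells are gently disrupted in isotonic, detergent-free sucrose and cleared at 200 × g. Nine increasingly hard spins, finishing around 120,000 × g, yield nine pellets and a supernatant. Each replicate is quantified in one multiplex, profiles are normalised to unit sum, and enzymes are classified against markers after unresolved classes have been merged. The weak boundaries tend to be peroxisome/ER, ER/plasma membrane and lysosome/mitochondrion. Uncertain enzymes should be modelled in each plausible location.

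The ranking of methods varies with laboratory and material, and denser gradients work well on prefractionated mouse liver. A marker pilot should therefore come first.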